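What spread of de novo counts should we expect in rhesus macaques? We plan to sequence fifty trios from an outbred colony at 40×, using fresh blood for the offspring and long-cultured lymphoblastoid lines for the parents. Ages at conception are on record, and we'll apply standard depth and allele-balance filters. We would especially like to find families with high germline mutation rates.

Best answer: Notice that the record of the earlier generation has gone on dividing since it was collected. Growing populations can be overtaken by one lineage, and if that lineage lacks a piece of the genome, the record loses it too. Descendants that kept the piece then appear to have invented its contents.

For you, a parental line dominated by cells with a deletion would conceal one haplotype across that region. Offspring inheriting it would show many false de novo variants, with convincing allele fractions near 0.5. Human trios suffer this when a clone takes over a parent's blood. I can't predict how many of your lines are affected, but expect most counts to track parental age, with possibly a few far above the rest. Those are the very families you would be tempted to report.

Treat an extreme count as possible allele loss in a parent's sample until you have checked. Plot the calls along the genome, since true hypermutation should be dispersed and this artifact should be regional. Inside a cluster, compare each parental line's heterozygous-to-homozygous ratio with the other animals', and inspect rejected calls for leftover alternate reads. Uncultured tissue from that parent should carry the variants as heterozygotes. Mask the region, and infer a raised germline rate only from an excess that persists elsewhere.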